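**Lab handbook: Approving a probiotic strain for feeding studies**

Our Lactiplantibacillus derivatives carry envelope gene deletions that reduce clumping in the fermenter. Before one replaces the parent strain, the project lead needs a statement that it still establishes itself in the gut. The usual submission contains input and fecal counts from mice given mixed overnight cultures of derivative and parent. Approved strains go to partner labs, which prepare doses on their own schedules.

A competitive index reflects the state of the cells when they were swallowed. Envelope mutants can appear normal in stationary phase yet colonize far worse when dosed during growth, so overnight data alone cannot support general approval.

1. Examine both strains microscopically in each phase, using the dosing medium, because medium can alter shape defects.
2. Run one competition with both strains exponential and another with both stationary, because multiplication in the gut may not uncover the weakness. Time harvests from individual growth curves to allow for lag.
3. Equalize handling and plated doses, since odd shapes distort optical density estimates.
4. Divide each mouse's derivative-to-parent ratio by its inoculum's ratio, then compare the logs across phases. This separates a phase effect from unequal mixing.
5. Approve for the tested model and time if both indices are near one. If only stationary cells pass or were tested, restrict approval to stationary dosing, since partners may harvest earlier.

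This precaution rests on sparse Gram-negative evidence. Step 2 establishes whether it applies to our strains.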